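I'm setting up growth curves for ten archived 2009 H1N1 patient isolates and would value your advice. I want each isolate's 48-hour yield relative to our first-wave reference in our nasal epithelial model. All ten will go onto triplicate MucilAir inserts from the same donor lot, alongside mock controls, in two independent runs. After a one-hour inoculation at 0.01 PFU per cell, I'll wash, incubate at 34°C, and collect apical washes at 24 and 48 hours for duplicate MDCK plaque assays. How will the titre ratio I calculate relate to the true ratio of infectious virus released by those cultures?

Airway cultures do vary between donors, and another donor might shift the size of a difference. Here, though, the isolates and reference share one lot, and you are asking what those particular cultures release, so donor variation cannot distort that comparison. Washing removes most inoculum, and identical collection and titration make proportional losses largely cancel. What remains is mainly insert and counting variation, which your replicates will measure. Calculate log titre differences from the reference within each run, then average them, expecting differences under roughly two- to threefold to be hard to resolve. Your ratio should be a good estimate of the true ratio of plaque-forming virus released by those cultures.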